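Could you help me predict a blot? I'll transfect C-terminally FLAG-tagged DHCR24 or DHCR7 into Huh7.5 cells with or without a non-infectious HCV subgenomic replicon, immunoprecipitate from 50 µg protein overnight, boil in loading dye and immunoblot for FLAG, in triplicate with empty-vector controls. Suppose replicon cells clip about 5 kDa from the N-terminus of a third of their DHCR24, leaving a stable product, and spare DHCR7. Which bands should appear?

The FLAG tag is on the C-terminus, so it stays with the large product after N-terminal clipping, and both forms will be captured and detected. Could expressing a tagged copy generate an extra band by itself? It could, but the same construct goes into both cell populations, so ordinary breakdown or internal translation initiation should appear in both. It would not explain a band confined to replicon cells, and it doesn't change this prediction.

Without the replicon, expect one DHCR24 band at roughly 60 kDa. With it, expect a doublet at roughly 60 and 55 kDa, with the lower band about half as intense as the upper. The released 5 kDa piece has no tag and will be invisible. DHCR7 should give the same band in both, nominally about 55 kDa, although this hydrophobic protein often runs faster and can aggregate on boiling. Empty-vector lanes should have no specific bands. Use directly conjugated anti-FLAG to keep the eluted antibody heavy chain from showing, and a well-run 10% gel should resolve the replicon-specific doublet.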